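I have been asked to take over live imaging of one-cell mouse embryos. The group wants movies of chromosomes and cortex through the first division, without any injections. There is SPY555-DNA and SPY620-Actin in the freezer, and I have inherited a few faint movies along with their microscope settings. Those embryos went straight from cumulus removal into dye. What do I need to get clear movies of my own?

Movies like these come from dye entering the cell from the medium, and the inherited ones were stained with the zona pellucida on. I would expect small molecules to pass through it easily, yet zygotes reportedly label far better without it. So I will dissolve it in acid Tyrode's, retrieve the embryos the moment it disappears, and rinse them in KSOM before staining. The old settings could then saturate, so I will choose new ones on stripped embryos. Since this rests on one laboratory's observation, I will also image intact siblings at matching, unsaturated settings.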